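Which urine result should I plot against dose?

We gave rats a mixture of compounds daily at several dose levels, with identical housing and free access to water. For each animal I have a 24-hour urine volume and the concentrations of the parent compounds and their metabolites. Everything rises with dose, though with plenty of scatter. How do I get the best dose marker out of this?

The usual move is to multiply concentration by volume to cancel dilution, but that can weaken the dose relationship for most of a mixed panel. Uniform housing and full-day collection probably leave little dilution to cancel, while incomplete collection adds volume error.

Parents and lipophilic metabolites are the likeliest to suffer. Even polar metabolites may gain just a few hundredths in R², or lose, so don't assume their scatter is mainly dilution. Absorption, metabolism and assay recovery vary too.

The evidence for these sizes is thin, so start with concentration and test each analyte. First see whether volume changes with dose, since multiplying would then alter the signal. Using detected values, subtract dose-group means from log concentration and log volume, and regress the concentration residuals on the volume residuals. Multiplying reduces log-scale scatter only if the slope is below −0.5.

Then fit both measures against dose in the same rats, and bootstrap rats within groups for an interval on the R² difference. Switch only for a convincing gain. Mass balance needs amounts regardless.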